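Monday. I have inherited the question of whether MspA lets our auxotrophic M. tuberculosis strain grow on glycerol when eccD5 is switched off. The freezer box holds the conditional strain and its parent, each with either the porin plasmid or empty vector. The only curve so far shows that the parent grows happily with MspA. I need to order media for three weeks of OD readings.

Ordinarily I would use 7H9, perhaps dropping copper because of MspA, but its zinc alone can inhibit the conditional porin strain and understate rescue. The parent's healthy curve cannot exclude that. I'll mix the base myself without copper, zinc or iron, and compare everything in it. Iron is tolerated, so 40 mg/L ferric ammonium citrate can return if growth is poor. If the unrepressed porin strain trails its vector partner, I'll suspect metals first. This rests on limited evidence, so I'll also add each metal back singly at its 7H9 level.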